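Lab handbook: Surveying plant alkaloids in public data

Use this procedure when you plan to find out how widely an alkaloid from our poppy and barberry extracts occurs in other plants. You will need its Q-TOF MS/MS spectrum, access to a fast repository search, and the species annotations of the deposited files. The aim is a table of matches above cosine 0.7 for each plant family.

Hits arrive with the search tool's scores, which can differ from raw-spectrum cosines. For positive-mode Orbitrap spectra of acyl amides, most FASST hits fail 0.7 on raw data.

1. Rescore a random subset against raw spectra at your search settings, because losses for Q-TOF alkaloid searches aren't established.
2. If nearly all pass, keep the total. Check barely sampled families separately, since the subset says little about them.
3. Otherwise, rescore and filter every hit, because losses may be uneven. Report both counts, see whether the family distribution changes, and use the filtered table.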